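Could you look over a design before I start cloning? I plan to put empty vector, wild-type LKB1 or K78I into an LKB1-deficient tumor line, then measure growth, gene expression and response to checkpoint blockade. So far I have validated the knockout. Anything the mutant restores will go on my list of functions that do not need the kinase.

Add D194A as your inactive control. K78I is widely labeled kinase-dead, but it reportedly keeps about 10% activity and can restore near-normal transcription and anti-PD-1 sensitivity while failing to slow tumors. Your list could therefore fill with functions that need just a little catalysis. D194A, by contrast, resembles the knockout transcriptionally.

Match protein levels and score each readout as (mutant − vector)/(wild type − vector). List a function as kinase-independent only if D194A also restores it. Where K78I alone rescues, the likely explanation is a low activity requirement.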